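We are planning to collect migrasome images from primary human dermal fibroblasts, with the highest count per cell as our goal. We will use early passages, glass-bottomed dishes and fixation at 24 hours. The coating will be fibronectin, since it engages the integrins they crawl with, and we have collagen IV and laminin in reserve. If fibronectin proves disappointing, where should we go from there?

Tired, late-passage cells would be most people's first suspect, but you will be using early ones. Notice, though, that your first choice and both reserves rest on the same idea of how the product is made. A search confined to one idea can seem thorough while never testing conditions that favour a different route. All three of your candidates are matrix proteins that cells grip through integrins. Three poor results might persuade you that fibroblasts make few migrasomes, when you had sampled only one class of surface.

There is a reason to look outside that class. Primary human marrow stromal cells need not crawl to make migrasomes, since edge retraction also produces them. For those cells, poly-L-lysine gives higher counts at 24 hours than any of your three. It probably pins the fibres down more securely, although whether more migrasomes form or fewer are lost is unresolved.

Your fibroblasts may not follow suit, so test it before opening the reserves. Coat with poly-L-lysine and with fibronectin, each at 5 µg/cm², and keep your fixation time. Survey the complete margin of over 50 cells on each. If the benefit carries over, poly-L-lysine should give the higher median in all three of three independent experiments.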